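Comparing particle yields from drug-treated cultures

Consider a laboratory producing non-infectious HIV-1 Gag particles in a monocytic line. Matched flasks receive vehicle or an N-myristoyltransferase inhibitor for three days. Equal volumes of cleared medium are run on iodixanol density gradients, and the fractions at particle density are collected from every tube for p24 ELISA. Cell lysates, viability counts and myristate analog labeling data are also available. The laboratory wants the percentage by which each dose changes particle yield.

Divide the p24 recovered from each treated culture by that recovered from its matched vehicle culture. With these samples, that ratio is a direct measure of relative particle-associated Gag yield.

The same calculation would be unsafe on unfractionated medium. When myristoylation is inhibited, Gag that cannot assemble may still be released as soluble antigen, and an ELISA can then report an increase although particles have become scarce. Here the antigen was collected at particle density on a gradient, which has already separated it from free protein. The standard analysis therefore applies, in five steps.

1. Select the doses to interpret. They should reduce myristate analog labeling while leaving viability intact. Report toxic doses separately, because a dying culture says little about assembly.

2. Convert absorbance to concentration. Use dilutions that fall within the standard curve, with standards prepared in a comparable buffer. Record a reading below the quantification limit as an upper bound.

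3. Calculate the recovered amount. Multiply the concentration by the dilution factor and by the volume of the pooled fractions. Equal volumes of medium were loaded, so no adjustment for input is needed.

4. Form the ratio within each independent experiment. The percentage reduction is 100 × (1 − treated/vehicle). A ratio of one quarter, for example, would mean a 75% reduction. Summarize the ratios across experiments and show their spread, counting duplicate ELISA wells as one observation.

5. Compare the result with cellular Gag, also expressed relative to vehicle. Lower yield with steady cellular Gag supports a defect in assembly or release. If both decline together, a smaller supply of Gag may account for some of the loss.

Plot the ratios against dose and label the axis "particle-associated p24, relative to vehicle". A downward curve can be taken at face value, and no additional sucrose cushion is required.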